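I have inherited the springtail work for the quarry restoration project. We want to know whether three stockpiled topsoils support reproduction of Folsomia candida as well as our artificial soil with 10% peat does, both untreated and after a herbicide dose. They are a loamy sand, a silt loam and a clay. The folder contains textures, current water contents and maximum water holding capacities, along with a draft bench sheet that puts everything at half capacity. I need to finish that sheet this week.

Soils at the same fraction of their holding capacity can hold water at very different suctions, and suction governs what an animal can get. The customary 40–60% works for artificial soil, but my clay might be around −1,600 hPa even at the top of that range. I could end up condemning good topsoil because I underwatered it. I will match pF, the log10 of suction in hPa.

1. I will pack three cores of each sieved soil as in the test jars and determine dry bulk density.

2. I will saturate them and weigh them at equilibrium at several suctions from pF 0 to at least 2.5, using a suction table and pressure plate, then oven-dry them.

3. I will fit θ = θr + (θs − θr)/[1 + (αh)^n]^(1 − 1/n) by least squares. Here θ is volumetric water content, h is suction, θr and θs are residual and saturated contents, and α and n control shape. An aggregated clay may need a weighted sum of two curves.

4. I will adopt the artificial soil's pF at 55% of capacity, which should be near 1.6, or −40 hPa.

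5. I will read each θ there and calculate w = θ × water density/dry bulk density. Water to add is dry mass × (w − current gravimetric content), herbicide solution included. The topsoils will probably need 65–80% of capacity, and I will record why.

6. I will mix the herbicide into barely moist soil and finish watering jar by jar, to avoid compaction.

7. After two days I will check water content and suction in animal-free jars, then keep water content within 10% of target.

This target rests on earthworms in only a few soils, so I will check untreated springtail reproduction in a pilot run. Herbicide effects may still vary with organic carbon and pH.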